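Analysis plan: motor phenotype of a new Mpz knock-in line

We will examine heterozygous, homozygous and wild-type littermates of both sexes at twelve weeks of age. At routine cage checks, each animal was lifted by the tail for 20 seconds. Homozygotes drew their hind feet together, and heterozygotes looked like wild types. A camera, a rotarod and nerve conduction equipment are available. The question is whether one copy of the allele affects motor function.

Rationale. The cage checks leave the heterozygotes unclassified. A mouse with mild neuropathy can hold its hindlimbs apart for a minute or two and then slowly close them, whereas most wild types remain spread for six minutes. A brief lift ends too soon, and a categorical score may miss partial closure.

Recording. With ethical approval, each heterozygote and wild type will be filmed during one continuous six-minute tail suspension from a fixed support, with its abdomen facing the camera. We will stop for distress and log the time. Short trials separated by rests will not be substituted, since they may not produce the same closure. Homozygotes that clasp immediately will be spared the long test.

Measurement. A scorer blind to genotype will take a frame every ten seconds at 1–2 minutes and at 4–5 minutes, omitting frames with twisting or climbing. The scorer will measure the angle between lines drawn from the tail base to each heel and average it within each window. This sampling rule is unvalidated and is fixed here in advance.

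Analysis. The mouse is the unit, and the 4–5 minute angle is the primary outcome. We will compare genotypes within each window and calculate change as late angle minus early angle, so that negative values indicate closure. Our wild-type littermates will supply the normal range and the variance for sample-size planning.

Checks. If many wild types close late, we will review the apparatus and background strain. Because the windows rest on a single model at a single age, we will also plot angle for every minute.

Interpretation. Immediate closure will suggest severe impairment, and late closure mild impairment. Attributing either to neuropathy will require support from rotarod testing and nerve conduction. A negative result will be recorded only after the full test, with its duration stated, and will not exclude neuropathy or later onset.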